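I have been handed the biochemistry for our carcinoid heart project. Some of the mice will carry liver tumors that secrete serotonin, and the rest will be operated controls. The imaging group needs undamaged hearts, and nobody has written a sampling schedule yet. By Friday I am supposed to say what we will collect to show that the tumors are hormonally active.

My first instinct is to order urinary 5-HIAA, as a hospital would. In mice, though, that metabolite can barely move even when the right-sided valves are remodeling. I could end up calling active tumors silent.

Would blood rescue me? A peripheral sample has already passed through the lungs, which probably remove much of the excess, and a needle in the right ventricle could ruin the imaging.

I will therefore make urinary serotonin my main endpoint. I need individual metabolic cages for the last 24 hours, with the urine frozen promptly. Once it is thawed, spun and brought to pH 2–3, I will have unconjugated serotonin measured by electrochemical HPLC. Creatinine from the same sample will correct for dilution, giving me ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] to set against the controls and the right valve volumes.

I should not oversell this, since support comes from one model and experience elsewhere is inconsistent. I will try both assays on pilot animals first, and flat 5-HIAA alone will not count as failure.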